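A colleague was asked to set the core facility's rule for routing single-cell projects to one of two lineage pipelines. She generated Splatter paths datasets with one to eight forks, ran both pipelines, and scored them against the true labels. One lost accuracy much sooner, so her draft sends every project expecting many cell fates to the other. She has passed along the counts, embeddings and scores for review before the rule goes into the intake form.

The rule is premature because fork count is probably not all that changed. Splatter does not keep new branches away from earlier ones, so bigger trees contain more accidental contacts between non-adjacent segments. A pipeline sensitive to those contacts will look bad at complexity even if it handles large, cleanly diverging lineages.

She should first measure the share of nearest-neighbour edges linking branches with no common branchpoint, in normalized expression and in both embeddings, keeping enough dimensions. That measure is unvalidated, so she should also inspect plots coloured by true branch. Contacts in every space implicate the simulator, while contacts in one embedding implicate that embedding.

She should then plot the share against fork count, and accuracy against the share at each count. The pipelines should be compared where contacts are rare, with other levels listed separately. Finally, she should repeat the checks and comparison using PROSSTT, with a fixed number of cells per branch.

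Routing by number of fates is justified only if the gap persists on cleanly separated trees from both sources.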